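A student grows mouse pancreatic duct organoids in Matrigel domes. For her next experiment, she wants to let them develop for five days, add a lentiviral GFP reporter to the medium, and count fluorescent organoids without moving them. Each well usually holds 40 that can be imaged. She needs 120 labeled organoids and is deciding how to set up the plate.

**What should she embed them in?**

She should use Matrigel mixed 1:1 with packed 0.5 wt% alginate microgels. Set Matrigel alone allows almost no transduction, whereas the mixture can allow most organoids to be labeled. She should combine the components at 4 °C, seed near the surface, and set the gel at 37 °C for 5–10 minutes. The vector goes into the medium on day five.

**Shouldn't the remaining Matrigel, or the alginate mesh, still block the vector?**

That inference can underestimate yield more than tenfold. Neither pure Matrigel nor textbook pore sizes for bulk alginate predict delivery through the composite. Access appears to improve, although the reason is unproven.

**How many wells does she need?**

Wells equal the target divided by the product of imageable organoids per well and positive fraction. Assuming 0.8 gives 120/(40 × 0.8), which rounds up to four. That fraction rests on breast cancer organoids and one reporter, so she should replace it with her own pilot value, using pure Matrigel, suspension-transduced and vector-free controls.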